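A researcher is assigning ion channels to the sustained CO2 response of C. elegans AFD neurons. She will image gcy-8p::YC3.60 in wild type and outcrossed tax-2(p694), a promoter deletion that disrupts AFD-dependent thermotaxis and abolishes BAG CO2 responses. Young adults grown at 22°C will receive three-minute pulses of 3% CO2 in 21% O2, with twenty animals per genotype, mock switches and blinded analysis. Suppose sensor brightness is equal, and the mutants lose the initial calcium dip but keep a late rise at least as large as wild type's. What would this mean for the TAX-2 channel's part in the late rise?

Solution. The inference to be tested is that a response surviving removal of a channel does not need that channel. It requires a real calcium signal, a fair comparison and actual removal, so each can be checked in turn.

First, CO2 acidifies cytoplasm, and YC3.60 contains a pH-sensitive yellow acceptor. Quenching that acceptor would tend to lower the ratio, however, making it a poor explanation for a rise. Equal brightness answers the worry that disturbed sensory signalling has weakened the gcy-8 promoter, while mock switches cover flow artefacts and the oxygen level is held constant. Second, losing the dip could make the late rise look larger, since opposing components overlap. That limits any claim of enhancement, but the rise has still survived.

Third comes removal. The p694 lesion affects the upstream end of tax-2 and leaves the channel-forming sequence available for expression. It impairs a subset of neurons, including AFD and BAG, while sparing function in others, such as AWC. Defective thermotaxis and the missing dip show that AFD is affected, but neither establishes that it contains no TAX-2, and silence in BAG concerns a different cell. A small residual current might support slow calcium accumulation over three minutes. Alternatively, a spared neuron could detect CO2 through its own TAX-2 and drive AFD through synapses or peptides. Either route would give the supposed traces with a late rise that depends entirely on TAX-2. More animals or better blinding cannot separate these from true independence.

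The result therefore means that the dip requires the TAX-2 function lost in p694, while the channel's part in the late rise remains unresolved. That limit is firm, although hidden dependence is only a possibility. Before assigning the rise to another channel, she should image a tax-2 coding null under the same conditions. Persistence would show that TAX-2 is dispensable, whereas loss would implicate it, in AFD or upstream.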